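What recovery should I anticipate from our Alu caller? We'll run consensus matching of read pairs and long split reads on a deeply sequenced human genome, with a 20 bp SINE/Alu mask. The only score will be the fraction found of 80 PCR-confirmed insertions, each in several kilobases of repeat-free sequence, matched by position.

A mask with one category and one width usually lets in relatives of the target and signals from farther afield. Yours will probably do so. For discovery, you would exclude 200 bp around 7SL RNA annotations, since Alu's ancestor also matches the consensus. You would also keep pair-only calls a fragment length from reference Alus, sparing long split reads.

Those errors, though, add calls beside repeats, and you are counting only hits at 80 known sites elsewhere. They can neither enter your numerator nor change your denominator.

As a rough guide from older data, expect about 70% per method and 90% together if the reads are independent, though such clean sites may do better. Run it with your present mask and report the fraction as sensitivity at those sites.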